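Beneath the acetonitrile in a tube of wetted, extracted tea lies a water layer destined for waste. Adding that water weakens the signal from alkaloid contaminants, probably because they are charged and remain in it. The general point is that any separation has chemical preferences, which shape what is left to measure.

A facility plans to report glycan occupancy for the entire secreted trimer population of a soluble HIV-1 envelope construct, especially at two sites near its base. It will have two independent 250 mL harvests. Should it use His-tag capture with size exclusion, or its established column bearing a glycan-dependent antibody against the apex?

One option selects on the kind of property being measured, so the rejected material is liable to differ from the retained material.

- The tea's full alkaloid content matches all secreted trimer.
- The solvent split matches antibody capture.
- The water layer matches the flow-through.
- Undercounted contaminants match undercounted vacant sites.

The analogy cannot tell you which sites suffer. It is a particular finding, from limited evidence, that selective antibody capture can boost occupancy by roughly 20 percentage points or more even at the trimer's far end. The base could thus look better covered than it is.

Choose the tag for both harvests. Because nickel also collects monomers and dimers, keep only the size-exclusion trimer peak, verified by native gel. For each site, report glycosylated peptide signal divided by the sum of glycosylated and unglycosylated signals.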